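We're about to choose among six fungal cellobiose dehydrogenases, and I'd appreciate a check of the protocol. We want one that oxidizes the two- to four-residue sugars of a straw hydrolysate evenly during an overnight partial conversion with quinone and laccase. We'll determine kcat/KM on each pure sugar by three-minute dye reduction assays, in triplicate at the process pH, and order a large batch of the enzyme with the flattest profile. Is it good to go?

Compare the test with the job. Candidates are being chosen for how they divide their activity among substrates, yet the screen never offers them a choice, and it changes the duration and reaction partner too. A ranking made that way holds only so far as apparent constants transfer between the two settings, however precisely they are measured.

For you, that means trusting a flat dye profile to stay flat overnight in hydrolysate. In the AA3_1 subfamily, to which these enzymes' catalytic domains belong, there is an exception: an enzyme with nearly equal efficiencies that takes cellotetraose fastest from a mixture. No cause has been established, and your six may differ. But you could buy a large batch that leaves cellobiose behind, having discarded a better candidate.

Add a competition round before ordering, because equal constants don't demonstrate even use of a mixture, and longer single-sugar runs wouldn't either. Give each candidate the three sugars together, at 5 mM each, with your process acceptor system. Reasonable starting levels are 0.2 mM benzoquinone, 1 mU of dehydrogenase per micromole of sugar and threefold excess laccase activity. Sample triplicates at 1, 3, 7 and 24 hours, moving earlier if the reactions finish too soon, and quantify each sugar and acid by chromatography. Choose the enzyme whose three fractional conversions stay closest together, and confirm it on the straw hydrolysate.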